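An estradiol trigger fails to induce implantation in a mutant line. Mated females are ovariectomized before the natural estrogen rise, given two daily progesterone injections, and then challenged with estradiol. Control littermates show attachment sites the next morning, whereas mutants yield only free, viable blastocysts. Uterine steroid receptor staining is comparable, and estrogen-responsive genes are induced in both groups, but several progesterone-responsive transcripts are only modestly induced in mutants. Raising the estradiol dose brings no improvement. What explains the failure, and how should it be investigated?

The likeliest explanation is partial uterine progesterone resistance. Estradiol triggers implantation only in an adequately primed uterus, and the weak progesterone targets suggest that priming fell short. A blunted response can slow priming without preventing it, so two days may simply be too few. Normal staining shows that the receptor is present, but not that it works. Intact estrogen responses explain why more estradiol is no help.

I would first try a progesterone rescue, varying duration and dose separately in both genotypes. Compare your current regimen with about five days at the usual 2 mg daily, since time may achieve what extra hormone does not, though this needs testing in your line. For sustained, higher exposure, place subcutaneous Silastic implants at ovariectomy, or double the injected dose. Trigger with 25 ng estradiol, and give blue dye 24 hours later. Flush negative uteri, and check a second group at 48 hours for late attachment.

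Collect serum and uteri from parallel animals just before the trigger. Measure Ihh, Areg, Hand2 and Muc1, and stain for Ki67, which should be off in the epithelium. Together, these experiments separate three causes:

- Reduced receptor activity is likeliest, and would give weak targets despite matched serum progesterone. Recovery of both targets and implantation with longer priming or extra hormone would strongly support it. Then examine FKBP52, coactivators such as NCOA2, and receptor isoforms, hormone binding and chromatin occupancy.
- Inadequate exposure, from faster clearance or leaking injections, would give lower trough progesterone. Simply matching control levels should correct it.
- A downstream block would leave attachment defective even when priming recovers. Check glandular Lif and epithelial phospho-STAT3 a few hours after estradiol. If both are low, try 10 µg recombinant LIF intraperitoneally, twice on the trigger day.

If nothing rescues, use reciprocal embryo transfers to confirm that the defect is maternal, then test progesterone responses in isolated stroma and epithelium to locate it. A failed rescue does not exclude severe resistance.

Keep progesterone going after the trigger, since these females have no ovaries, and match genetic backgrounds, which strongly affect rescue in Fkbp52 mutants.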